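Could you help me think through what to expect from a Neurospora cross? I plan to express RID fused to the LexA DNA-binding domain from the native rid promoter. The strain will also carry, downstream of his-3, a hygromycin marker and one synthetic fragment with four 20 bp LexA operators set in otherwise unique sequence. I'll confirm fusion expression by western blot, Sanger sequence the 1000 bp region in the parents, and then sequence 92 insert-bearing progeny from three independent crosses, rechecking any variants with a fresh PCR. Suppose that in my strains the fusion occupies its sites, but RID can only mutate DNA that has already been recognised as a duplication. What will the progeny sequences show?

A misleading outcome would be progeny carrying C-to-T and G-to-A changes that were credited to tethering but actually arose because the insert was recognised as a duplication. The western blot, parental sequencing and repeat PCR would all look fine.

The operator array is the obvious suspect, since it is repetitive. However, repeat-induced point mutation generally needs roughly 400 bp of homology to work efficiently, with weak activity on somewhat shorter, closely spaced repeats. Four 20 bp operators total only 80 bp, and any offset alignment matches at most about 60 bp. That is far too little, and foreign origin alone is not a trigger. The same applies to a single-copy hygromycin marker.

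An unnoticed tandem integration or duplicated his-3 flank would be long enough, and could escape sequencing of a 1000 bp amplicon. Nothing in the design suggests one, though, and clean targeted replacement would not create it. Copy number would be worth checking if mutations appeared.

The fusion will therefore sit on DNA that it cannot mutate. All or essentially all 92 progeny should match the parental sequence across the region, with intact operators and no cluster of C-to-T or G-to-A transitions. Spontaneous mutation across about 92 kb is negligible.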